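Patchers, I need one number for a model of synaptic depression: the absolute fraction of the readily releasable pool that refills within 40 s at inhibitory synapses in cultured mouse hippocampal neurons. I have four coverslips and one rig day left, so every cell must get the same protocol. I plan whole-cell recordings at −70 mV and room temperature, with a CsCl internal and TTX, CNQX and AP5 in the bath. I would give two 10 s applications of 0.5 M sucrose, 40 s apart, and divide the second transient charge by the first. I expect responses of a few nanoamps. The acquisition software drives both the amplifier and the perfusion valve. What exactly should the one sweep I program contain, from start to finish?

The number is a ratio of two charges from one cell, and it will enter the model as an absolute value. Anything that changes the measured charge per vesicle between applications will therefore look like a change in refilling.

The blockers isolate inhibitory release, and the CsCl pipette should largely restore chloride between responses. GABA receptors will desensitize during sucrose, but I expect most of that to reverse over 40 s of washing. Refilling during each application adds a plateau, which can be subtracted identically from both responses. None of these justifies adding an agonist line on the last rig day.

Series resistance matters more. At 3 nA, an uncompensated 10 megaohms loses 30 mV of a roughly 70 mV driving force. The larger first response is compressed more, inflating apparent recovery even with stable access. Sucrose also shrinks cells and could change access between applications. The sweep therefore needs its own resistance measurement before each response, since that cannot be reconstructed afterward.

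The recovery interval should run from the end of the first application, because the pool is being held depleted until the sucrose leaves.

I would program one continuous 80 s sweep at −70 mV, sampled at 10 kHz, with gain set to avoid clipping. It starts in control solution, with a 5 mV hyperpolarizing step lasting 100 ms at 1 s. Sucrose runs from 5 to 15 s, wash from 15 to 55 s, sucrose again from 55 to 65 s, and wash until 80 s, with the voltage step repeated at 53 and 78 s. My two precautions are to compensate series resistance by about 80%, correcting the remainder offline before integrating, and to reject cells whose access changes by more than 20% across the steps. I am fairly confident that the corrected transient charge ratio will give a usable refilling fraction for these synapses at room temperature.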